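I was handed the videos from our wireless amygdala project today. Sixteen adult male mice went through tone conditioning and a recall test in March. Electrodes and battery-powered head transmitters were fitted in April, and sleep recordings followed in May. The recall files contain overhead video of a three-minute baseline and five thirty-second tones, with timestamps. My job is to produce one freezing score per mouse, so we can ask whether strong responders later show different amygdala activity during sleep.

Video records stillness, and stillness is a fair measure of freezing only when the animal has little other reason to stay put. A heavy head transmitter can supply such a reason. The mouse may lean it on the floor or wall, and then neither software nor a human can reliably tell fear from rest. That would call for a posture pilot, followed if necessary by lighter hardware or a separate behavioral group.

Here, though, recall was filmed in March and the hardware went on in April. The mice in my videos are carrying nothing, so I can score them in the standard way.

First, I'll check that the tone timestamps line up with the video, crop each recording to the chamber, and calculate pixel change from frame to frame.

Second, I'll label clips from several mice by hand, covering both baseline and tones, before looking at any sleep data. My criterion will be at least one second without movement other than breathing.

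Third, I'll pick the motion threshold that best reproduces my labels, using the same minimum duration. I'll test it on clips I held back, then fix it for all recordings made with the same camera setup.

Fourth, I'll check that immobility is low during baseline and climbs when the tone plays. If baseline values are high, I'll watch those stretches, since fear of the chamber or an overly generous threshold could explain them.

Finally, I'll add up each mouse's frozen seconds across the five tones, divide by 150 seconds, and multiply by 100. Baseline freezing will go in its own column, and I'll record the threshold and minimum duration so that someone else can reproduce the table.

Those scores can go straight into the comparison with the sleep recordings.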